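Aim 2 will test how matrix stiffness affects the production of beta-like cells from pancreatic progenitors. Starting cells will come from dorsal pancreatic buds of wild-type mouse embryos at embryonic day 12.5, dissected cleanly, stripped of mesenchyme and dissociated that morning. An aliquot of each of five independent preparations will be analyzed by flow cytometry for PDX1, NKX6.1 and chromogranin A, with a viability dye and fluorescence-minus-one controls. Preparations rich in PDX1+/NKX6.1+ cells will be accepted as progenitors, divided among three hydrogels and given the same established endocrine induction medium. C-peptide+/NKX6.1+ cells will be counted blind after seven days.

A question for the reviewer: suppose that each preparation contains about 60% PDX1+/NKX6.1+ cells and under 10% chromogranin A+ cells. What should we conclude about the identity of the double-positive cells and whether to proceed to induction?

PDX1 and NKX6.1 are expressed together both in pancreatic progenitors and in differentiated beta cells, so the pair alone does not establish identity. The concern would be that the starting material already contains the cells the applicants intend to produce, in which case an apparent effect of stiffness on differentiation could reflect selective survival.

The source and the third marker largely remove that concern. At embryonic day 12.5, the dorsal bud consists mainly of undifferentiated epithelium, and the major wave of beta cell formation is still ahead. The endocrine cells present are a minority and mostly express glucagon. Moreover, even if every chromogranin A+ cell fell within the double-positive gate, more than 50 of those 60 percentage points would remain chromogranin A negative. At least five sixths of the population therefore lacks this marker of endocrine differentiation, and the true share is probably higher.

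Other mistaken identities are also unlikely. Neighboring stomach and duodenum can express PDX1, but clean dissection and coexpression of NKX6.1 argue against them. Residual mesenchyme should not express the pair. The cells are analyzed on the day of isolation, leaving little opportunity for drift in culture, while the viability dye and fluorescence-minus-one controls address dead cell staining and gate placement.

Some double-positive cells may already be inclined toward a ductal or endocrine fate, as is normal at this stage. That does not undermine the comparison, because each preparation is divided among all three hydrogels and so supplies the same starting mixture to each. The same holds for the remaining 40% of cells. The aim requires a population rich in progenitors, and does not depend on purity or on proving that every cell is multipotent.

I would conclude with high confidence that the double-positive cells are predominantly pancreatic progenitors. The proposed characterization is adequate, and the applicants should proceed to induction as planned.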